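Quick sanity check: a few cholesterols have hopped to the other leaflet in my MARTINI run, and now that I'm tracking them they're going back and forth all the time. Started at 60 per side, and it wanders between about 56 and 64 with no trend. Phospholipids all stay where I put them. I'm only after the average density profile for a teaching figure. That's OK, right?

Yes, that's fine. Cholesterol flips readily in MARTINI because its small polar head costs little to bury, whereas phospholipids face a much larger barrier and stay put. Wandering between 56 and 64 with no trend is what equilibrium exchange looks like.

For the figure, drop the initial equilibration and center the bilayer in each frame so that drift doesn't blur the peaks. Average all the cholesterols together, since their starting leaflet labels no longer apply. Plotting the ROH bead as its own curve will show students nicely how the hydroxyl sits just beneath the phosphates.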